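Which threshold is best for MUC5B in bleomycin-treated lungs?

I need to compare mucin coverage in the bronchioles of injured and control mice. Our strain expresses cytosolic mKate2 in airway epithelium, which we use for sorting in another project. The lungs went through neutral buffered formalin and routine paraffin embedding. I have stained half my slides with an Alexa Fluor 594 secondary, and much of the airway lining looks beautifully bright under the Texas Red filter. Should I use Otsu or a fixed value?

Hold back the remaining slides, because some of that brightness may be mKate2. People often expect histology processing to kill it, but it can still fluoresce after the wax is removed, even with no retrieval and no antibody against it.

Despite its far-red label, it absorbs best near 588 nm and emits near 633 nm. Your dye peaks at 590 and 617 nm, so expect to see both. Either threshold would count the mucin plus all the bright reporter outside it. With much of the lining expressing, a severalfold overestimate is possible.

Here is what I would do.

1. Take one spare slide through dewaxing and rehydration, coverslip it with just DAPI, and photograph each channel you are considering.
2. Do the same with reporter-negative lung, keeping processing, exposure and display identical. Match the bleomycin treatment, as damaged lung has different autofluorescence. Solid epithelial cell bodies that appear only in your strain indicate reporter.
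3. Switch MUC5B to Alexa Fluor 647 with excitation around 640 nm. This is the change that fixes the measurement, provided your reporter-only slide shows negligible bleed-through. Alexa Fluor 488 also works if you can manage the green background.
4. Choose a fixed value from those controls and verify that it selects next to nothing on the reporter-only slide in the new channel. Test the stain's specificity in reporter-negative lung.
5. Recut the sections you already stained. Turning up the threshold will discard mucin along with similarly bright reporter, while masking the epithelium will take nearby mucin with it.

You can also pair the DAPI-only image with periodic acid-Schiff on a neighbouring section to see where expressing cells sit relative to mucus.

I cannot tell you what fraction of the fluorescence survives, since the airway evidence is qualitative and the dye conflict follows from the spectra. Heat retrieval, lengthy fixation or weak expression may dim it, so trust your controls, and test any other fluorescent protein separately.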